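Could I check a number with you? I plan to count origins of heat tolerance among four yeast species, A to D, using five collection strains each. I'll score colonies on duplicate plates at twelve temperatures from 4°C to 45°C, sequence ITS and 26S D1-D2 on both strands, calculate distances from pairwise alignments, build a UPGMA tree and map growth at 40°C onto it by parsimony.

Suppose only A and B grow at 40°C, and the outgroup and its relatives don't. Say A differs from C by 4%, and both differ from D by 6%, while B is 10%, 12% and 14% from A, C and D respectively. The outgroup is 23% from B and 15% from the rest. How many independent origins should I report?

I'll start with whether the handling could create this pattern. Agar dries at high temperature, and medium and inoculum affect marginal growth, but shared conditions are unlikely to split five strains per species so cleanly, especially with neighbouring temperatures as a check. PCR, sequencing and alignment can add errors, but with both strands read, these should be far smaller than the differences here.

The clustering step does more than group species, though, because UPGMA also imposes equal evolutionary rates. Under that assumption, all four species should be equally distant from the outgroup. B is at 23% and the others are at 15%, so B has accumulated eight extra percentage points of change. Is that enough to misplace it?

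UPGMA joins A with C, then adds D, then B. On that tree, parsimony prefers two gains of heat tolerance over one gain and two losses. Without assuming a clock, I can compare the three possible pairings. AB plus CD is 16, whereas AC plus BD and AD plus BC are both 18. The smallest sum identifies the split, so A belongs with B.

Adding the outgroup gives (((A,B),C),D), with terminal branches of 1 for A, 9 for B, 2 for C, 3 for D and 12 for the outgroup, and two internal branches of 1. That reproduces every distance exactly. A looks closest to C only because its sister, B, has changed so quickly.

I would report one origin, in the common ancestor of A and B, as the most parsimonious reading. The two origins your plan would return are a UPGMA artefact. Use neighbour joining or maximum likelihood, root on the outgroup and remap the trait, checking support for the short branch uniting A and B.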